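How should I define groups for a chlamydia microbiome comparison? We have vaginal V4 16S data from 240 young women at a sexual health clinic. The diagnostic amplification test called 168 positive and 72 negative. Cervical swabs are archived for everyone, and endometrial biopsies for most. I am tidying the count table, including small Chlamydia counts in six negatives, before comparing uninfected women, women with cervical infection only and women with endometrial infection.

**Best answer:** Keep those counts, because most of the six may be infected. People often delete them because the diagnostic needs far fewer organisms than sequencing does. Yet a different swab, a different site or a low burden can leave the diagnostic tube with nothing to detect.

1. Work out how many misses to expect. The infected fraction of negatives is p(1−Se)/[p(1−Se)+(1−p)Sp], where p is prevalence, Se is clinical sensitivity and Sp is specificity. At your 70% prevalence, with Sp near 1, sensitivities of 98%, 95% and 90% give about 4%, 10% and 19%. Your 8% fits, so missed infection is a sufficient explanation. At 5% prevalence and 95% sensitivity, you would expect only 0.3%, and contamination would be a leading suspect.

2. Search every unfiltered library for C. trachomatis variants. Check that your database assigns them properly, as vagina-specific ones may not. Comparable counts in blanks, or counts that track high-burden neighbors, point toward contamination.

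3. Separately extract the discordant women's cervical swabs and available biopsies, and run C. trachomatis qPCR in replicate. Add blanks and women negative by both methods. Similar positivity in those women would undercut your confirmation.

4. Reclassify confirmed women as infected, retaining the old labels for a sensitivity analysis. Assign endometrial status separately. Anyone whose endometrial status is unresolved stays in the infected-versus-uninfected comparison but leaves the analysis of spread.

5. Keep all 168 positives as infected, even without reads. Sequencing can miss a third or more of chlamydial infections while still catching some that the clinic missed.

6. Plot read abundance against qPCR burden among infected women. Look for a moderate positive rank correlation.

The evidence that most such women confirm is limited, which is why the controls in step 3 matter. A positive qPCR also neither proves that the organisms were alive nor explains the original miss.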